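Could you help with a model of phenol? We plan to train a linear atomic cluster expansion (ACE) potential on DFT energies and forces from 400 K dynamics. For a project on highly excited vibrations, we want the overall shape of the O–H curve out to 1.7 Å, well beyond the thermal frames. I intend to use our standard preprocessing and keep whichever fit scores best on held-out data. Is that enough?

That selection would probably favor a mean-referenced or force-only fit. Both score slightly better than ACE referenced to isolated atoms, but along ethanol's O–H stretch only the atom-referenced fit qualitatively follows DFT. Its correct separated-atom limit, together with body ordering and regularization, may be why. Phenol goes beyond that evidence, so begin with the same recipe and verify it.

Compute lone carbon, hydrogen and oxygen energies with your training settings, and fix the one-body terms to them. Fit forces jointly with the target E_total − 6 E0(C) − 6 E0(H) − E0(O). Above all, stop your preprocessing from centering that target, which would cancel the change.

Regularize a little more strongly than the force-error optimum. Then compare with about ten reference calculations extending to 1.7 Å. If the shapes disagree, train on additional stretched geometries and test a new scan.

Expect a qualitative improvement rather than spectroscopic accuracy. Accept the slightly worse held-out score, and use the atom-referenced model when its curve passes that comparison.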